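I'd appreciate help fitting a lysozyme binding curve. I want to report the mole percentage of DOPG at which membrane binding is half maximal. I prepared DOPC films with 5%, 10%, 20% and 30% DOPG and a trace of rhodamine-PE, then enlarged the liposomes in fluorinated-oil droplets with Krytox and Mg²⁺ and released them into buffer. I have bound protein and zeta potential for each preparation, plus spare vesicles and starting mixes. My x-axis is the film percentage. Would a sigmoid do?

Each point on your curve comes from lipid that survived droplet fusion and release, and those steps favor DOPG. With DOPC and the dye retained about a third as well, a starting DOPG fraction x becomes roughly x/[x + (1 − x)/3]. Your series could really be near 14%, 25%, 43% and 56%, so any fit against film percentages would understate the DOPG needed for binding.

Those estimates extrapolate from one formulation, so measure the axis before fitting.

1. Submit every product and its starting mix for LC-MS with internal standards.
2. Take each lipid's after/before standardized signal ratio and normalize it to DOPG to get rᵢ.
3. Calculate final fractions as xᵢrᵢ/Σ(xⱼrⱼ), replot, and then see whether a sigmoid fits.
4. To fill gaps at chosen fractions tᵢ, mix lipids in proportion to tᵢ/rᵢ and assay those products too.

Cross-check your zeta potentials against extruded standards in matching buffer, remembering that residual Krytox or magnesium may affect them. Avoid normalizing binding with rhodamine calibrated on the starting liposomes, which would undercount DOPG about threefold.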